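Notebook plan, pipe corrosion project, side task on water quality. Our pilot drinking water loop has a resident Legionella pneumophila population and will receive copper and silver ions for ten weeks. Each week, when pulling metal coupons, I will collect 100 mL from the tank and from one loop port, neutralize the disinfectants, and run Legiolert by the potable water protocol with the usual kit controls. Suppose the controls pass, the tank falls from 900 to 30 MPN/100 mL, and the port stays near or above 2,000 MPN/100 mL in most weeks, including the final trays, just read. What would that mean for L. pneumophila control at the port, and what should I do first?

It is quite believable for a tank to improve while a port does not. Copper and silver can be lost to pipe surfaces and corrosion products, and biofilm and amoebae can shelter Legionella. Pulling coupons may also shake biofilm loose, although that would still mean the organism was living in the loop. Counting uncertainty is much too small to explain 30 versus 2,000, and poor neutralization would lower counts.

All of that reasoning assumes the positive wells contain L. pneumophila. Legiolert reports brown color or cloudiness in a selective medium, and some other water bacteria can produce those changes if they manage to grow. Usually the selectivity is good enough for drinking water. Here, though, ten weeks of metal exposure could have favored tolerant bacteria in the port's biofilm. If one of them grows in the reagent, the count could stay high while Legionella declines.

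Your controls cannot exclude this, because they test the kit with known organisms and clean water. The falling tank count cannot either, since the port can support a different community. Even the weekly agreement is limited comfort, as a resident interfering organism would return every time. With Legionella already established in the loop, true persistence remains the more likely explanation, but the identity of the growth has not been tested.

Fortunately, the final trays still hold the organisms that produced the numbers. L. pneumophila needs cysteine to grow on BCYE agar, whereas most interfering bacteria do not, so those wells can answer the question directly.

Read the port as control not demonstrated: persistence is more likely than not, but false positives are a real risk. First, before discarding the final trays or changing the dose, subculture several positive port wells onto BCYE with and without cysteine, and confirm cysteine-dependent colonies by L. pneumophila PCR. Meanwhile, keep handling the water and trays as infectious.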